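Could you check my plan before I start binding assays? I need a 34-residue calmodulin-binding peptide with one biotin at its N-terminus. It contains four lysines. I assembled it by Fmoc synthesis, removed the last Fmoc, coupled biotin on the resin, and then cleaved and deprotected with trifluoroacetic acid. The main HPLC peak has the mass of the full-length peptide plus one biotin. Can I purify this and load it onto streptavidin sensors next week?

Yes, go ahead. A mass showing one label leaves the site in doubt when an unprotected protein is labeled in solution and placement rests on the reagent's preference. Even 2-pyridinecarboxaldehydes can then leave lasting adducts elsewhere while the terminal one reverses, which is why such work calls for trying several reagents on each protein.

You coupled biotin on the resin, before deprotection. The lysines and other reactive side chains were still masked, leaving the terminal amine as the available site. The resulting amide is stable under ordinary assay conditions. You can therefore read one added biotin as N-terminal biotin, with no reagent screen or site mapping.

1. Purify the main peak by preparative reversed-phase HPLC, taking care to remove free biotin, which would compete for streptavidin.
2. Confirm the purity and mass of the pooled fractions.
3. Lyophilize the peptide and store it frozen in aliquots.
4. Dissolve an aliquot, measure its concentration, and load the sensors.
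5. Run your calmodulin series with a peptide-free reference sensor.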